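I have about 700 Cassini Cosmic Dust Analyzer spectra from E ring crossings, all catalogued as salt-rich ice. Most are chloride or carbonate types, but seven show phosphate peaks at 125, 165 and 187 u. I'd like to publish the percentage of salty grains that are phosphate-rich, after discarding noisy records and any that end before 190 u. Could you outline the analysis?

Your denominator should probably contain only impact-triggered spectra. When arriving Na⁺ starts a recording, that line is itself omitted. Chloride and carbonate grains still get catalogued as salty through their clusters, whereas phosphate grains apparently get missed. Your quality cuts cannot restore this low-mass information.

1. Assign trigger modes from the metadata or the presence of the early lines, and tabulate them by subtype.
2. Find f, the impact-triggered share of the catalogue. If all seven phosphate spectra are impact-triggered, the chance probability is f⁷. If only most are, use the binomial tail.
3. Given a strong association, divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra, and attach an exact binomial interval. With f near a third, expect roughly triple the catalogue-wide percentage.
4. Quote the catalogue-wide value as a conservative low estimate.

The explanation rests on few events and has not been directly tested, so trim complete spectra just past Na⁺ and see which still count as salty. State also that the restriction overcorrects if phosphate grains trigger on impact more readily than others.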